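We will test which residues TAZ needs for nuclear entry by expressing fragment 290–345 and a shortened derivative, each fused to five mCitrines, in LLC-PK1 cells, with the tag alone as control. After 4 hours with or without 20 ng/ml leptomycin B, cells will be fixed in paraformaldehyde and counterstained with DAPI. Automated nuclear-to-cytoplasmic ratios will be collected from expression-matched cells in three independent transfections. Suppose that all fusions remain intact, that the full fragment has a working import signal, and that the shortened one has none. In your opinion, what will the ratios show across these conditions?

The straightforward expectation is that only fragment 290–345 enters efficiently, since the roughly 135 kDa tag largely prevents diffusion into the nucleus.

Leptomycin B traps many proteins in the nucleus, so could it create apparent import? It blocks CRM1-dependent export and supplies no way in. General leakiness would also raise the tag-only and shortened controls, and the untreated wells show import without any drug. It is therefore unlikely to manufacture a difference specific to the full fragment.

The expectation holds. The full fragment should exceed both controls without the drug and stay higher with it, rising further if CRM1 normally exports it. The shortened fusion and tag alone should remain similarly low, well below 1, in both conditions.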